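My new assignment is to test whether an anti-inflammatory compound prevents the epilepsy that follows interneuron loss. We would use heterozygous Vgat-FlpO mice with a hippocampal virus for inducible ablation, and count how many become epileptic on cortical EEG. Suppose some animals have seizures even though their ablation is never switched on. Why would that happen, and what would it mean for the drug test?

This does happen. Where a colony is affected, around half the heterozygotes seize spontaneously after virus injection and electrode placement, without ablation. Nobody knows why. The insertion might disrupt the Vgat gene and weaken inhibition, or surgery might uncover an unrelated colony susceptibility, but both ideas are conjecture. Noncarriers can seize too, and no genotype difference has been established.

My compound cannot prevent epilepsy that is already there. If I counted only after ablation, those animals would look like prevention failures, and I might discard a useful drug.

So I'll wait two weeks after surgery and collect a full week of video-EEG before giving either the trigger or the compound. Both the compound and vehicle arms will include unablated carrier littermates that had the same operation. Recording will run through treatment and four further weeks, scored weekly.

If carriers seize during that opening week, I can't assume the quiet ones are healthy, because rare or deep seizures can escape detection. In that case I'll compare changes from baseline and test whether the compound limits any worsening due to ablation.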